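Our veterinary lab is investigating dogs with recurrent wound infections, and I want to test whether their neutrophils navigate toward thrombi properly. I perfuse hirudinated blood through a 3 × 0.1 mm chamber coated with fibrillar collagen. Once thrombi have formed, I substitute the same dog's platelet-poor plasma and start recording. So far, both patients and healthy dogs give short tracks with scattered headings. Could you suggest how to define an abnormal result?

Short, scattered tracks can come from normal neutrophils once thrombi stop receiving platelets. Growing thrombi probably shed attractants that trail downstream and lead cells against the current. Plasma should not be assumed to sustain this, so a cutoff based on your present recordings could miss a real defect.

Keep whole blood running through the entire measurement. Use it within three hours, stained directly with 1 µM DiOC6 and 2 µg/mL Hoechst. Flow rate equals shear rate times width times height squared, divided by six, so 100 s⁻¹ requires 30 µL/min. Load 0.9 mL plus dead volume, allow ten minutes for thrombi to develop, and film another twenty.

Exclude rollers, then score speed, heading and distance to thrombus edges, retracing those edges as they expand. Compare each dog's distances with an equal number of randomly placed random tracks of matching length and speed.

Evidence on removing blood is sparse, and canine cells need their own validation. Run blood and plasma side by side from healthy dogs. Set a reference range only after their blood runs show upstream bias and greater closeness than chance.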